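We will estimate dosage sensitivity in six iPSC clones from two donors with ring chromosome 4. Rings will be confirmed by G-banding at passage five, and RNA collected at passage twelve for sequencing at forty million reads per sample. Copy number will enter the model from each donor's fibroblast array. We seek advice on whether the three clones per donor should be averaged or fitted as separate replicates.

Reviewer's comment: Both analyses treat the predictor as a fixed property of the donor, although it depends on a chromosome that can change during growth. A replicated circle is liable to be broken or dropped, probably because exchange between the copies stops them from parting cleanly. Cultures with one origin can thus drift to different dosages.

Here, one clone might retain the original ring, another lose most of its contents, and a third replace it with a duplicate of the normal homologue. The model would overstate dosage in the second by up to one copy across much of chromosome 4, and understate it at the deleted ends in the third. Averaging would hide these differences, and separate fitting would absorb them as clone variation. Dosage-sensitive genes could look insensitive either way.

Please keep the clones separate and measure copy number in each at the passage sequenced. Donor arrays and banding cannot establish it, even with stable fibroblasts and rings in all metaphases. Budget for six copy-number arrays with SNP probes, using DNA from the RNA harvests. Earlier collection is sensible but no substitute, as rearrangements can appear by passage five. Check for chromosome-wide loss of heterozygosity and for trisomy 12 or 17. Calibrate the log2 ratios L against known regions, and enter C = 2 × 2^L as a continuous predictor for each segment in each clone.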